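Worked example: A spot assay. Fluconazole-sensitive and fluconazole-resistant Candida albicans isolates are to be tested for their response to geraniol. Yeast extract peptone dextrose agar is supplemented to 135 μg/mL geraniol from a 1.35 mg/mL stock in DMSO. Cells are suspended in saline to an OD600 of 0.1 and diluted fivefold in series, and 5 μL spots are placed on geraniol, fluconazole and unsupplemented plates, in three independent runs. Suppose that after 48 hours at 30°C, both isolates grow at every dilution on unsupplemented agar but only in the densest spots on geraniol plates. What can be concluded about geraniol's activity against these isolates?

Let's write down what differs between the plates. To reach 135 μg/mL from a 1.35 mg/mL stock, we dilute only tenfold, so the geraniol agar also contains 10% DMSO by volume, roughly 1.4 M. The unsupplemented agar contains none.

Is that enough to matter? Candida albicans generally tolerates about 1% DMSO well, but growth slows at several percent, and around 10% we should expect substantial inhibition. Slowed growth would also give this very pattern, because dense spots can still form a visible patch by 48 hours while dilute spots cannot. Geraniol, at roughly 0.9 mM, could plausibly contribute, but the solvent alone could account for the whole result.

Does comparing the isolates cancel the error? Both meet the same DMSO, but fluconazole resistance need not protect against it. We would therefore expect both to be inhibited even if geraniol did nothing. The fluconazole plates confirm their resistance phenotypes without separating geraniol from its solvent.

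We can conclude only that geraniol plus 10% DMSO inhibits both isolates. We cannot yet credit geraniol with activity, or say that it bypasses fluconazole resistance. We should make a stock of at least 13.5 mg/mL, bringing DMSO to 1% or less, and repeat over a range of geraniol concentrations against plates with matching DMSO. A plate with 10% DMSO alone would show how much of the original effect was solvent, and we should expect it to reproduce much of it.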